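In a cultured mouse cell line from a mammary tumor that recurred after oncogene withdrawal, cells with extra copies of the Met receptor gene still need its ligand, hepatocyte growth factor (HGF), to proliferate. Medium containing serum, epidermal growth factor (EGF) and insulin does not supply the Met stimulation they need. With HGF they grow, and the Met inhibitor crizotinib suppresses that growth. Assuming that Met amplification makes HGF unnecessary would therefore stall these cells and could leave too little growth to reveal a drug effect.

The requirement may come from the original tumor, or from deriving the line in HGF. How common it is isn't established, and results differ between labs, so check your own cells.

For fresh cultures or organoids from Met-amplified mouse or patient tumors, split the sample between media with and without HGF at first plating. A workable recipe for mouse mammary cells is DMEM with 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF and 5 µg/mL insulin, plus 250 ng/mL HGF in the supplemented culture. This HGF dose and timing are not known to be the best. Confirm that the cells that grow out carry the amplification.

To check a line:

1. Wash out any HGF, seed replicate wells and take a starting cell count.

2. Grow the cells for three days in four conditions: vehicle (the drug's solvent), 500 nM crizotinib, 250 ng/mL HGF plus vehicle, and HGF plus crizotinib.

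3. Count again and calculate doublings as log2(final count/starting count). Compare the two vehicle groups to judge the need for HGF. Compare crizotinib with vehicle at the same HGF level to judge drug sensitivity.

The requirement does not extend to every recurrent tumor: a non-amplified line from the same mouse model responds to neither HGF nor crizotinib. Ordinary medium is right for lines shown not to respond to HGF. It is also right for amplified lines already shown to grow and respond to Met inhibitors without HGF.

If neither vehicle group grows, fix the culture before judging resistance. If your cells grow equally well without HGF, omit it and use the usual assay. If HGF only improves growth, keep testing drugs both ways. If growth requires HGF, keep it in the medium and judge the inhibitor in its presence.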